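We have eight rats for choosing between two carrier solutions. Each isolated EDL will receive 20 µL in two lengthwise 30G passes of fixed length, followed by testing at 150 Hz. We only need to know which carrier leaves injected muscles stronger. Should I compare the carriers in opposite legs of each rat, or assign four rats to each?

You are running a needle through a bundle of long working units, and a narrow wound can knock out each unit it touches. That is probably why two such passes, even dry, cost an EDL about 30% of its maximal specific force. It would mislead you if only one group were punctured, or if you read a shortfall from intact force as the carrier's doing.

However, you want only a ranking, and both groups get the same tracks. Both will probably be weak, but the shared injury favors neither carrier.

Use opposite legs, as usual, because pairing removes much of the variation between animals. Randomize which side gets which carrier, alternate the testing order, and analyze the eight paired differences.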